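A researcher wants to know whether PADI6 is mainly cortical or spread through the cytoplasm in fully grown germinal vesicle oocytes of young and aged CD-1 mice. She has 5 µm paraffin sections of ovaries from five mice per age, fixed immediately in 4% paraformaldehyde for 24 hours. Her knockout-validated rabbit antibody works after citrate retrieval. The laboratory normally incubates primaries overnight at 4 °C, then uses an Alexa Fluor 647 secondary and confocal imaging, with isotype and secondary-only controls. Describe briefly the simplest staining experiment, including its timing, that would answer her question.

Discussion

The first thing to settle is whether staining could create a cortical pattern by itself. A fully grown oocyte is about 75 µm across, and in an intact cell a protein as abundant as PADI6 can capture incoming antibody near the surface, leaving the centre dark. Here, however, sectioning exposes cortex and centre on the same cut face. Both lie within 5 µm of the antibody solution, against nearly 40 µm for the centre of a whole oocyte. Diffusion time scales with distance squared, so access is roughly fifty times faster, and overnight incubation needs no extension.

Next comes geometry. A grazing section contains mostly cortex and could look uniformly stained. Each oocyte yields about fifteen sections, of which four or five cross the germinal vesicle, so choosing near-full-diameter profiles with a visible nucleus in antral follicles resolves this. Confocal resolution is comfortably finer than a cortical band a few micrometres wide.

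Fixation and age are the remaining candidates. A mouse ovary is only a couple of millimetres thick, so immediate fixation for 24 hours is unlikely to leave a gradient across one oocyte. Aged ovaries accumulate fluorescent lipofuscin, but it is mainly stromal, weaker in the far red, and visible in the existing controls.

The laboratory's usual protocol is therefore very likely to answer the question. On day one, dewax and rehydrate sections from all ten mice together, perform the established citrate retrieval, cool, and block for an hour, about three hours altogether. Apply primary overnight at 4 °C, with isotype and secondary-only slides alongside. On day two, wash three times for five minutes, add the Alexa Fluor 647 secondary with DAPI for an hour, wash and mount. Image about five suitable oocytes per mouse at identical, unsaturated settings. Divide mean intensity in the outer 5 µm by that in the remaining cytoplasm, excluding the nucleus, and compare ages using mouse averages. Ratios near one indicate distribution throughout the cytoplasm, while ratios well above one indicate cortical enrichment.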